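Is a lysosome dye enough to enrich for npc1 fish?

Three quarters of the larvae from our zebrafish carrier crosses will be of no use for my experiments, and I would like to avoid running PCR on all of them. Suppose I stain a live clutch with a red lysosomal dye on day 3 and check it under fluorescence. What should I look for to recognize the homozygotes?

Look for olfactory placodes that stay bright after a washout. Immediately after staining, mutants look much like their siblings. Two hours later, mutant placodes remain strongly red while sibling placodes are dim, and your picks will be nearly all homozygotes. This is established for hg37, and is the place to start for other alleles.

Use LysoTracker Red DND-99 at 1:1000 in egg water for an hour in the dark. Rinse three times, wait 2 hours in clean egg water, and keep the fish whose placodes still shine.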